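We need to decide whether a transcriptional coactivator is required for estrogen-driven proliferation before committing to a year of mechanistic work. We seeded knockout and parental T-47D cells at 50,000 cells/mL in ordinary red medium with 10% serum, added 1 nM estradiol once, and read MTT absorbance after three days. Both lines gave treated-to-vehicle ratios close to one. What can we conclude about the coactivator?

Start from what generates the absorbance. Cell number reflects baseline growth, added hormone and whatever the cells release into their medium. Background estradiol is only about 7 pM, so saturation cannot be assumed. Secreted factors, however, accumulate with cell density and time, promoting growth while suppressing the estradiol response. Both genotypes can therefore look flat whether or not the coactivator matters.

It follows that you must slow this accumulation and remove what builds up. Extra hormone or extra volume removes nothing. Seed near 10,000 cells/mL, let the cells attach overnight, and replace all the medium with warm, fresh medium containing 1 nM estradiol or matched solvent. Do so again every 24 hours in every well.

For each genotype, calculate R = (treated − blank)/(vehicle − blank) using its own vehicle, and confirm with cell counts before confluence. Only when parental R clearly exceeds one can a lost response implicate the coactivator.

The evidence for replacement is limited to one laboratory, and the gain differs among subclones. Test several clones, with unchanged wells alongside.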